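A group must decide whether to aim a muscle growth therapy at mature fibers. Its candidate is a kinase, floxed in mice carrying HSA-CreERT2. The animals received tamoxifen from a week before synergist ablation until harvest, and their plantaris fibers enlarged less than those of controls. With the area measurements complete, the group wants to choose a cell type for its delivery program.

These data cannot yet identify the target cell. HSA-CreERT2 is reliably fiber-specific only while satellite cells rest. During overload, tamoxifen appears to delete genes in their differentiating progeny too, probably before fusion, and impaired fusion can itself stunt growth.

Before committing, repeat the experiment with five daily doses ending two weeks before surgery and none afterward. Measure kinase expression restored by fusion using in situ hybridization. A persisting deficit supports targeting fibers, whereas normal growth with substantial re-expression settles nothing. Evidence is indirect and laboratories disagree, so test sorted differentiating progenitors for recombination around days 3–7.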